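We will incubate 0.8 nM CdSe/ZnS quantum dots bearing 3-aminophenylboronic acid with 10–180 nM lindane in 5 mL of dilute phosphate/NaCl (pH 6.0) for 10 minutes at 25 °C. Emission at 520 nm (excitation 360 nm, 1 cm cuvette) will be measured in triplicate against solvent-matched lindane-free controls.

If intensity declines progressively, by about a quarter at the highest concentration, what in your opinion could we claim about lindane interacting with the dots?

Let's start with what lindane could do to the light. To lose a quarter of the signal through an inner filter, we need combined absorbance at 360 and 520 nm of roughly 0.25. At 180 nM in 1 cm, that requires an extinction coefficient above a million per molar per centimetre. Lindane is a saturated chlorocarbon that is essentially transparent at both wavelengths, and it is far below its solubility limit, so neither absorption nor droplet scattering is credible.

Now we take the supposedly inert ingredients. The carrier solvent can disturb ligands, salt and mildly acidic phosphate can dim or aggregate dots, walls can adsorb them at 0.8 nM, and the lamp can alter their brightness. These effects could be appreciable, but our controls share them, so they shouldn't track lindane dose. Lindane itself barely hydrolyses in ten minutes at pH 6, and any lost to the walls would weaken the response.

Then we have the boronic acid. It recognises diols, and lindane has none, so we can't assume its usual binding chemistry. Hydrophobic association with the coating is plausible, though. Simple collisions won't suffice, since diffusion-limited encounters at 180 nM over a roughly 20 ns lifetime would quench far less than 1%.

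We could therefore claim that lindane reduces emission in a concentration-dependent way, consistent with association at the dot surface or a resulting change in the coating or dispersion. We couldn't yet claim boronic acid recognition, selectivity or a binding constant. Dots lacking the boronic acid, lifetime measurements and particle sizing would help establish the mechanism.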